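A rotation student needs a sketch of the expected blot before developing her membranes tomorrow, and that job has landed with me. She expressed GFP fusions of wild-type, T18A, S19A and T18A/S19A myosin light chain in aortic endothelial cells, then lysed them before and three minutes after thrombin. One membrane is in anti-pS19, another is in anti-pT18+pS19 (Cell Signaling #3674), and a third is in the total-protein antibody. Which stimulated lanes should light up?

At the size of the fusion protein, I will draw this pattern.

| Construct | #3674 | pS19 |
|---|---|---|
| Wild type | Band | Band |
| T18A | Blank | Band |
| S19A | **Band** | Blank |
| T18A/S19A | Blank | Blank |

The bold entry needs explaining, because she could read it as a plasmid mix-up or as di-phosphorylation. Replacing serine 19 leaves threonine 18 open to kinases, and that single phosphate is enough for #3674 to bind the blotted mutant. I won't shade the band, since I have no basis for predicting its relative intensity.

To verify the assignment, she should separate leftover lysate on Phos-tag gels and repeat the three probings. Total light chain in the wild-type GFP lane will mark zero, one and two phosphates from bottom to top. The S19A signal belongs on the second rung.

I will also warn her that this antibody can seem to require both phosphates in untransfected lysates and in immunofluorescence. She has to establish specificity construct by construct and technique by technique, and my sketch may not hold for another antibody or agonist.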